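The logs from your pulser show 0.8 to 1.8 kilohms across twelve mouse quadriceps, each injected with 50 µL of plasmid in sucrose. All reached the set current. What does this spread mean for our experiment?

That spread looks plausible for small electrodes in sucrose-injected muscle, and reaching the set current means the pulser coped with every load. I'd keep all twelve, but check the timing.

- Sucrose conducts poorly, so small differences in electrode depth and bolus position readily change resistance.
- Its effect fades noticeably within a minute and can be gone by five, so the low readings may be muscles pulsed later. Compare them with any recorded delays, and pulse immediately after injecting next time.
- At fixed current, voltage and deposited energy varied about 2.25-fold, with lower resistance implying a weaker field. The field at the fibers may have varied less, since some voltage is lost at the electrode surfaces.
- Resistance alone doesn't tell you how well a muscle was transfected.

At harvest, plot expression and damage against resistance, and check that treatment groups have similar readings. If low readings accompany weak expression, suspect late pulsing, leakage or electrodes missing the bolus, and standardize needle depth too.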